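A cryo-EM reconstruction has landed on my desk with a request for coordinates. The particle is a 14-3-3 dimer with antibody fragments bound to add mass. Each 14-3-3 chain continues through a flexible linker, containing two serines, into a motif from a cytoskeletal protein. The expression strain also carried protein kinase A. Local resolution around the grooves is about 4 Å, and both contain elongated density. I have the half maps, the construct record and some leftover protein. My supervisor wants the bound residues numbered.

I could drop in a known peptide complex, but at 4 Å it would look acceptable even if wrong. The kinase can apparently phosphorylate a linker serine just before the motif's arginines. Read backwards, that segment resembles a normal site, so the pocket could hold a residue about five positions early. This comes from the construct, so using a microscope does not remove it.

1. I will list every serine and threonine in the tail, marking arginines two or three positions away on either side.

2. I will inspect the map with only the folded proteins fitted. An isolated blob in the pocket could be a buffer ion.

3. I will locate the conserved C-terminal tryptophan of each subunit. There are no lattice neighbors here, but I must consider both chains and any associated dimer.

4. I will measure from each tryptophan's alpha carbon to the bound residue's. A site n positions later reaches at most about 3.5 × n Å, so six positions allow 21 Å and eleven allow about 38 Å. A long distance eliminates early sites. A short one leaves later sites possible, because the tether can loop.

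5. I will trace the connection, count the residues it holds, and see which end of the groove it enters. This deserves most of my time. A continuous path too short for the intended count indicates a linker site.

6. I will build each feasible candidate in both directions, refine identically against one half map, and compare fit to the other, along with connectivity, geometry and bulky side chains. I will judge the grooves separately, without imposed symmetry.

7. I will request mass spectrometry for phosphate number and position, remembering that modification does not prove binding. The stronger test is to change the linker serines to alanine and see whether the density changes. Future linkers will contain no serine or threonine.

Reversed binding rests on little evidence, so the consensus site stays my first hypothesis. If nothing separates the candidates, I will model only the supported backbone and phosphate and report the ambiguity.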